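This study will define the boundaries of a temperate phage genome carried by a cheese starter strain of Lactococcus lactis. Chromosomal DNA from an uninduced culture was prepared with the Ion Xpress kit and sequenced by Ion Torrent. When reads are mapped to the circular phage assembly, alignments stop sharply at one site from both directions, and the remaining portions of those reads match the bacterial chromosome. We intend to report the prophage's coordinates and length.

These pile-ups arise because the aligner clips reads where phage sequence gives way to host sequence. At the free ends of virion DNA, terminal loss can shift a pile-up inward, making run-off Sanger confirmation necessary. Our reads continue into the chromosome, so these boundaries have no free tip to lose.

We will therefore use ordinary junction mapping. We will align both portions of the clipped reads, identify any attachment core shared by phage and host, and count that core once in the length. We will report the coordinates directly, without an outward allowance.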